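"No band, so no curli." That is the tempting reading when you blot gut tissue for this bacterial fiber. But the fibers may be sitting in the gel well, never broken into subunits, possibly because tissue debris protected them from the acid. One treatment usually suffices for cultured bacteria, whereas tissue can take three. A reagent's good record on easy material doesn't guarantee access elsewhere.

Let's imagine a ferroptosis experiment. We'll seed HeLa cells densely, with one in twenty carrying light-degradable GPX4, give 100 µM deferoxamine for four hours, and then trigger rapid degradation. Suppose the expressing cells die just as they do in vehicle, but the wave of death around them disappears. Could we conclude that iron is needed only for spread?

That word "only" rests on a treatment doing nothing to an enclosed target, and a treatment that never gets in does nothing either. For acid, read deferoxamine, which often works in slower, drug-induced ferroptosis. For debris, read the plasma membrane. Spread probably needs iron at the cell surface, where this chelator can catch it, while the first cells probably use iron within. We could be inventing an iron-independent first step.

With curli you persist with the same reagent. Here, even doubling the pretreatment can leave triggered cells unprotected, so you need a chelator that crosses membranes. The evidence across labs is mixed, so make the comparison yourselves. Give parallel dishes 100 µM 2,2′-bipyridyl, starting 30–60 minutes before the light, and see whether the triggered cells now survive. Confirm that GPX4 is still degraded, and, since bipyridyl also binds other metals, back up any rescue with 3–5 µM ferrostatin-1 added before illumination.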